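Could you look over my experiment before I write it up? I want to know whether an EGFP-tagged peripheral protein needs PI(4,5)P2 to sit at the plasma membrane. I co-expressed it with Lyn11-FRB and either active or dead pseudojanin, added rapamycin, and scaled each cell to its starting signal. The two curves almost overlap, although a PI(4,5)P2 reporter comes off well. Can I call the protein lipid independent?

Not yet, because Lyn11-FRB itself may have displaced some protein before you added rapamycin. Both groups carry that anchor, and scaling resets a lowered baseline to 100%. Your reporter shows only that depletion worked.

First, image the protein alone, with the anchor, and with the whole system, plus free EGFP separately. Match expression, total DNA and time after transfection, and keep reporters in other wells. From mean membrane (M) and cytosolic (C) intensities, calculate L = 100 × M/(M + C). Compare these values unscaled.

If the anchor pushes L toward the EGFP value, little protein remains to be released. Try less anchor, confirming that localization recovers and the reporter still responds. If L is unchanged and well above EGFP, your curves are a fair test of retention over minutes.

Also check the negative without any anchor. Express constitutively active 5-phosphatase IV with your protein for about 14 hours, alongside inactive enzyme and protein alone. Loss specific to the active enzyme supports lipid dependence, possibly indirect. Evidence for anchor interference is limited, so let your own baselines decide.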